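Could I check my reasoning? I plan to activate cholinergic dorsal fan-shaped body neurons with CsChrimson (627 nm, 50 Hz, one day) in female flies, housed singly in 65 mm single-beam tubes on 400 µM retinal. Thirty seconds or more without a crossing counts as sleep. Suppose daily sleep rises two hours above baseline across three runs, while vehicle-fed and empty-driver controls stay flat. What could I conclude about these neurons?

Start with what else the treatment does. Red light is visible to flies and can warm the tubes, while retinal and its solvent could alter feeding or vision. Provided both controls receive the same light and the empty-driver flies receive retinal, their flat records make these unlikely explanations. Your effect needs both the driver and functional CsChrimson.

The tube and beam are less innocent. They register only passage through one point, so a fly feeding at one end, grooming or moving poorly looks asleep. The usual five-minute threshold gives some protection against this, but thirty seconds falls well within ordinary waking pauses. Two hours a day is only five extra minutes per hour, which a handful of longer meals or grooming bouts could supply. Your controls cannot exclude this, because a waking behaviour caused by activation would also be absent from them.

The light also reaches every cell expressing the driver. Any ventral nerve cord expression could contribute, so check the pattern before assigning the effect to the fan-shaped body.

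You could conclude that activating the labelled neurons increases time without beam crossings, but not yet that they promote sleep. Rescore the records at five minutes, and use video to separate stillness from feeding, grooming and impaired walking. Then test whether still flies respond less to mild stimuli yet wake promptly to strong ones. If the extra time survives those checks and expression is restricted, you can say that activating these neurons is sufficient to increase sleep in females.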